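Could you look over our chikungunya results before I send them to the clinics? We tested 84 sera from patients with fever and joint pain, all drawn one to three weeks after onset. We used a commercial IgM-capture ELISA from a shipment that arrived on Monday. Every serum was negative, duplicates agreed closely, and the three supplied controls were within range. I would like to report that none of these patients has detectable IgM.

Hold the report for one more run. Some kits make their positive and cutoff controls from biotinylated IgM, which binds the plate and streptavidin-enzyme directly. Those wells develop color even when the antigen or detection antibody has failed and every infected patient reads negative. Close duplicates cannot exclude this.

Retest alongside a negative serum and an independently confirmed chikungunya IgM serum, preferably a weak but reliable one. Release the negatives only if that serum reads positive in the same run. Otherwise, reject the run and use a working lot or a reference laboratory.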